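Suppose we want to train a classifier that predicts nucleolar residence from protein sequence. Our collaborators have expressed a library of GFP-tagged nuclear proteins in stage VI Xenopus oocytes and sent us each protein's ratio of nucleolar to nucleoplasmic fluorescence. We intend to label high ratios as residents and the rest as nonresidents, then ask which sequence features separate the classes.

Fix the negative labels before training. These ratios measure entry into existing nucleoli, where a true resident may find its sites occupied and rarely released. Gar1 and Nhp2 would pass, while their partners dyskerin and Nop10 would probably be mislabeled. Your model could end up learning ease of exchange. Mark low-scoring members of stable cores as unknown, and retest the same fusions in embryos after gastrulation, with fibrillarin as a control. Dyskerin accumulates there. For the others, success is uncertain, so leave unresolved proteins out of training.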